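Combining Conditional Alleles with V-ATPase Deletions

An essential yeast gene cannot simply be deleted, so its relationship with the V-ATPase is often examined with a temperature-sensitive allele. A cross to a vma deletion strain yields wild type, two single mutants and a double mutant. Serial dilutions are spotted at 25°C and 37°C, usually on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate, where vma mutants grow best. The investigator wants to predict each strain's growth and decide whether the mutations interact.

It is tempting to predict that every strain carrying the conditional allele will fail at 37°C. However, whether a temperature is restrictive depends on the medium. Both glc7-12 and rsp5-1 single mutants grow at 37°C on pH 5 YEPD, although not necessarily as well as wild type. Combined with a vma deletion, either allele gives very poor growth there. One affects a phosphatase and the other a ubiquitin ligase, so a gene's apparent lack of connection to pH does not exclude suppression.

1. Find out what is restrictive. Spot the conditional mutant and wild type on buffered and unbuffered YEPD at both temperatures. Mutant growth at 37°C only with buffer indicates suppression. Growth on both media means that the strain and incubator need checking.
2. Compare all four genotypes on the same pH 5 plates, using independent spores isolated at 25°C. Verify that the vma strains grow poorly at pH 7.5.
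3. Express each strain's fitness relative to wild type on that plate. Without an interaction, the double mutant's fitness should approximate the product of the two single-mutant values. Growth well below this indicates a negative interaction. Suppression is useful here, since a single mutant that could not grow would conceal any further defect.
4. Measure the protein function of interest separately. For Pma1 ubiquitination and surface level, shift the double mutant and the vma single mutant to 37°C for two hours in pH 5 medium. Use FM 4-64 uptake to exclude a general block in endocytosis.

The evidence for suppression is qualitative and limited to two alleles in one laboratory, so rely on the first step for other alleles, backgrounds or media. The mechanism is unknown and could involve acidity, potassium or osmotic effects. If the cause matters, vary pH while holding salt concentration constant.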